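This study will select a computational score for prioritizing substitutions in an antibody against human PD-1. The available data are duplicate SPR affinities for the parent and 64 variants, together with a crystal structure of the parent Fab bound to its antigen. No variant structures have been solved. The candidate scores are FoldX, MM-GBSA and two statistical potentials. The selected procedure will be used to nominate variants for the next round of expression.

Each predicted affinity arises in two stages: a program builds the variant's coordinates, and a function scores them. Agreement with SPR reflects both stages, since systematic building errors can persist through minimization, side-chain repair and averaging. The builder will therefore be an experimental factor, and no score will be rejected on one builder's models.

Sixteen variants will be withheld. Rosetta and Modeller will each generate twenty models of every variant and the parent, using a common template and minimization protocol. Each score will receive its standard preparation, and its ensemble means will be correlated with ΔG = RT ln Kd. Ensembles will be enlarged if correlation is still increasing with model count.

The eight resulting combinations will be compared by bootstrapping over variants. Attainable correlation will be estimated by repeatedly correlating two copies of the measurements, each perturbed with Gaussian assay error. Because evidence on builder effects is sparse and selection flatters the winner, the leading combination must also succeed on the withheld variants. It will then be applied unchanged to nominate a large, diverse panel.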